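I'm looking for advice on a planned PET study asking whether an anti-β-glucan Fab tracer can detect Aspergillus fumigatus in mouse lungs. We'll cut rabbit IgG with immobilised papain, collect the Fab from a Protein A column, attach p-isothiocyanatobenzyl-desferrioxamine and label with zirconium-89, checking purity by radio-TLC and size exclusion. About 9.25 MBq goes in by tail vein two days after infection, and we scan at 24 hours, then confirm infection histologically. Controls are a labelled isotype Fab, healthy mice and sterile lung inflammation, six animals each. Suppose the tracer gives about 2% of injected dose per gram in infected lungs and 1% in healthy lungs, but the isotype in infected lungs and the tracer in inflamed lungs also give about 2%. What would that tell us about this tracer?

Let's ride along with the Fab. At about 50 kDa, it leaves the blood over hours, largely through the kidneys. In an infected lung it meets leaky vessels, oedema and phagocytes, and any fragment taken up and degraded leaves its zirconium trapped there. None of that requires β-glucan. The isotype makes the same journey and reaches 2%, and our tracer also reaches 2% in inflamed lung with no fungus. Inflammation therefore accounts for the whole doubling over healthy lung.

Was our Fab still able to bind when injected? The isothiocyanate reacts with lysines, and one near the binding site could weaken affinity, which neither radio-TLC nor size exclusion would reveal. With the usual one or two chelators spread among many lysines, though, we would expect most molecules to remain active. Wholesale inactivation is possible but is not our leading explanation. Even if it happened, it would explain why this tracer failed without changing the fact that it did.

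Next, can the Fab reach its target and stay there? Germinating Aspergillus exposes β-glucan, but hyphae partly cover it with matrix, and lesions can be poorly perfused. A single binding arm also lacks the parent IgG's avidity and may wash off well before 24 hours. These effects could readily erase a specific signal, and histology showing fungus would not exclude them.

We would conclude that this tracer, as prepared and imaged at 24 hours, shows no demonstrable β-glucan-specific uptake and cannot distinguish Aspergillus infection from sterile inflammation. The twofold contrast is best read as nonspecific inflammatory accumulation. That does not rule out β-glucan as a target. To learn whether redesign is worthwhile, we would compare labelled and unmodified Fab binding to hyphae, with soluble glucan competition, and try earlier scans if binding is preserved.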